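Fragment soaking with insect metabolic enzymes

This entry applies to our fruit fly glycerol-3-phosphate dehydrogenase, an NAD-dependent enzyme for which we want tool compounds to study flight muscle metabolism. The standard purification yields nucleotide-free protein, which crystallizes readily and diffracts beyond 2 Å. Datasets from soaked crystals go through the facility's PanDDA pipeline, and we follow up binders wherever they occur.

Co-crystallize with saturating NAD unless you specifically need its pocket.

1. Add 5 mM NAD before dispensing drops. Otherwise, unanchored loops may differ among well-diffracting crystals and swamp PanDDA with events that are not ligands.
2. Calculate occupancy as free NAD/(free NAD + Kd), using drop concentrations. Keep it above 95%, since vacant sites can bring the variability back.
3. Inspect a mock-soaked crystal, because NAD can wash out. Supplement the soak if it does.
4. Check about 40 solvent-only datasets for repeated loop events, since this practice has had little validation across enzymes.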